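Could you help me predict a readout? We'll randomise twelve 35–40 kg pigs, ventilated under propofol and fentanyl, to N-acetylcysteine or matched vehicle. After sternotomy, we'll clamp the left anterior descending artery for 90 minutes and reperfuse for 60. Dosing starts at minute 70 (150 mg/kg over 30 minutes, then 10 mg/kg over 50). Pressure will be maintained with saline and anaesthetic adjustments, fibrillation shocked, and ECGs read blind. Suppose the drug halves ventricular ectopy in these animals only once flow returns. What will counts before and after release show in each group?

The timing of the dose is what stands out. Starting at minute 70, you will have given about 100 mg/kg when the clamp comes off, and the load finishes ten minutes into reperfusion. Pigs have few coronary collaterals, so little drug reaches the ischaemic muscle beforehand, but plenty will be circulating when flow returns. That fits an effect confined to reperfusion.

Could drift in potassium, pH, lactate or renal function during open-chest anaesthesia distort the comparison? It would have to be substantial and fall mainly on one group. The occlusion and reperfusion last only two and a half hours, the animals are ventilated with their pressure supported, and both randomised groups have the same surgery and matched infusions. That leaves little scope for renal deterioration or a large systematic imbalance. The local potassium and acid washout at release is part of the reperfusion stimulus in both groups. Systemic drift may add scatter, but it should not create or erase a halving.

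Before release, expect similar counts in the two groups, including during the first 20 minutes of dosing. Ischaemic ectopy typically comes in an early burst within roughly ten minutes and a second wave at roughly 15–45 minutes, sometimes with fibrillation, and then becomes quieter towards the end of the occlusion.

After release, vehicle animals should show a sharp surge of premature beats, ventricular tachycardia and accelerated idioventricular rhythm, greatest early in reperfusion. Treated animals will probably also rise above their late-occlusion rate, but to about half the vehicle count. For illustration, if controls average 400 ectopic beats in a given window, treated pigs would average about 200.

With six pigs per group, individual counts may overlap and the observed ratio will be imprecise. The expected pattern is still a treated-to-vehicle ratio near 1 before release and near 0.5 afterwards.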